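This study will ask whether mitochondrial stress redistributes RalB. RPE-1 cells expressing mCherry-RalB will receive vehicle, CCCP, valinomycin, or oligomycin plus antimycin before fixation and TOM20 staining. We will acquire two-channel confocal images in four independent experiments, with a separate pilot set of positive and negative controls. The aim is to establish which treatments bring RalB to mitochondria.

We will first inspect intensity profiles across mitochondria for every treatment. Ral can encircle mitochondria with one drug yet form neighboring puncta with another. Overlap would undercount those puncta, and normalizing to a surrounding ring could turn recruitment into apparent loss.

If peaks coincide throughout, we will use overlap. Otherwise, all conditions will be scored for proximity. Both channels will be median filtered, top-hat filtered and thresholded. In each sliding square window, we will count mitochondrial pixels (m), RalB pixels (p) and pixels in either mask (u). We will average min(m/p, p/m) × (m + p)/(2u) over windows containing both channels and compare experiment means. Window width will be fixed beforehand as the power of two, from 4 pixels to cell width, that best separates the pilot controls.

Because this index has had little validation, we will vary thresholds, count dropped windows and compare puncta-to-mitochondria distances against random placements within the same region, which addresses perinuclear crowding. A negative conclusion will require unchanged proximity and confirmed depolarization. An increase will indicate nearby accumulation without establishing contact.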